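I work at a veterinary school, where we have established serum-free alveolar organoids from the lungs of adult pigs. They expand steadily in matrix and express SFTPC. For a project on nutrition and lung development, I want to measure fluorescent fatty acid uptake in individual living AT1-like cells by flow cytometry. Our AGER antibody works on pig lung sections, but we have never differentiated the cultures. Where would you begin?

Begin by supplementing your unchanged expansion medium with a LATS inhibitor, such as 10 µM TRULI, for one week. Adult human organoids turn on AGER this way, whereas also stripping out Wnt activators and growth factors, the familiar approach, can leave them shrunken and hard to disperse alive. Damaged cells would distort your uptake measurements. Anticipate a mixture of AT2 and chiefly transitional cells, and up to thirty minutes of TrypLE with inspections every four. The health advantage is only qualitative and may not extend to pigs, so pilot it by counting viable AGER-positive singlets per dome.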